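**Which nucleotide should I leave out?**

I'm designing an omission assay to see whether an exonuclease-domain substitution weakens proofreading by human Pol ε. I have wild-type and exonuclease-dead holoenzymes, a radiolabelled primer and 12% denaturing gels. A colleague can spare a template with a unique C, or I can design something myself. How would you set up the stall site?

**Best answer**

Choosing the site also chooses which errors the proofreader will face. Any quality check can have blind spots, and a test that lands in one cannot tell whether the check is working.

The borrowed template may land there. Deprived of dGTP, wild-type Pol ε can run through C about as freely as exonuclease-dead enzyme, mainly by inserting an A that may elude the exonuclease. A damaging substitution would then look harmless. Experience varies among labs, so take the template just to check this with your controls.

For the real measurement, design templates with a unique A (omit dTTP), G (omit dCTP) or T (omit dATP). Match the enzymes by activity with all four nucleotides. Then use 200 µM of each remaining dNTP and a several-hundredfold excess of primer-template, and confirm that the controls separate before interpreting your mutant.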